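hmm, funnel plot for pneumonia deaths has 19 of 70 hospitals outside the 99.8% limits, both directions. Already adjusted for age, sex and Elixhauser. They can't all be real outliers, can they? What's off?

Probably not. You'd expect about 0.14 of 70 by chance, so this is overdispersion: the limits allow only for sampling noise, while hospitals also differ in other ways. The likeliest sources are these:

1. Severity is unmeasured, since Elixhauser says little about how ill someone is on arrival. Add physiology, care home residence and admission source if available.
2. Coding differs, especially whether severe cases are labelled sepsis or respiratory failure. Include those with secondary pneumonia, and treat aspiration consistently.
3. Discharge and transfer practices differ. Link transfers, count each patient once and use 30-day deaths in any location.

To separate them quickly, plot hospital z-scores against the share coded as sepsis, comorbidities per patient, short stays and transfer rate. Also check that the limits use each hospital's expected deaths if you're plotting standardized ratios.

For the spread that remains, use Spiegelhalter's approach. Winsorize the z-scores at 10% in each tail, estimate dispersion from their mean square, and widen the limits with an additive between-hospital variance. FunnelPlotR in R handles this kind of adjustment. A random-intercept logistic model is better if you want shrunken estimates for each hospital.

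Show both sets of limits, because some variation may reflect real care. Hospitals outside the wider ones in successive years are the ones to review, starting with their coding.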